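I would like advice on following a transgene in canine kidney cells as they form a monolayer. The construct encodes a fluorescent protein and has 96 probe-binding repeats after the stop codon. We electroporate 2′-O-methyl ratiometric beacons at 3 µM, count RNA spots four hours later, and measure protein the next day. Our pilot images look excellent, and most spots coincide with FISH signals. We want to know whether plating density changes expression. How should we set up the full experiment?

Settle the beacon dose before varying density. These probes can raise their target's mRNA and protein, and 3 µM is within the range where susceptible cells respond by the next day. Your FISH overlap cannot reveal this, since any extra transcripts would appear in both channels.

First, load a series from about 0.05 to 5 µM, fix at five hours, and run single-molecule FISH against the coding region. Find spots independently in three dimensions, then divide the number of matches by each channel's total. Locate the dose at which the fraction of FISH spots matched stops improving.

Next, compare candidate doses with cells electroporated without probe. Measure mRNA by quantitative RT-PCR and protein by flow cytometry at both four and 24 hours.

Run the density experiment at the lowest plateau dose that shifts neither measurement. Expect something near 0.4-0.8 µM, since detection can level off well before expression rises. The evidence for that range is narrow and the effect depends on the line, so let your own kidney cell controls decide.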